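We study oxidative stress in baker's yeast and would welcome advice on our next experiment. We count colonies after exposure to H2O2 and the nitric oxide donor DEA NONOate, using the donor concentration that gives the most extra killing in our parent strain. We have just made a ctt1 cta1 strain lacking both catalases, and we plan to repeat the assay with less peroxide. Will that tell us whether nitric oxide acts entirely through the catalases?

It could mislead you unless you reduce the donor as well. In E. coli K-12, a little nitric oxide sensitizes by stopping respiration, whereas more inhibits catalase and also protects. Without catalase, the best wild-type dose can therefore show nothing, although a tenth as much, about 0.06 mM donor, sensitizes. That evidence comes from one bacterial background, so check the pattern and doses in yeast.

First, use an oxygen electrode to find the least donor that stops your mutant's respiration. Match the assay's medium and pH, since acidity speeds nitric oxide release. Pair that dose with a peroxide level that just arrests growth, and give this combination priority.

Next, test donor at zero, that minimum, about twice and five times the minimum, and your present dose. Run each against zero, half, one and one and a half times the chosen peroxide level.

Finally, divide each combination's surviving fraction by the product of the single-agent fractions and take log10. Reproducibly negative values reveal sensitization independent of catalase. A zero at your present dose alone could be two effects cancelling.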